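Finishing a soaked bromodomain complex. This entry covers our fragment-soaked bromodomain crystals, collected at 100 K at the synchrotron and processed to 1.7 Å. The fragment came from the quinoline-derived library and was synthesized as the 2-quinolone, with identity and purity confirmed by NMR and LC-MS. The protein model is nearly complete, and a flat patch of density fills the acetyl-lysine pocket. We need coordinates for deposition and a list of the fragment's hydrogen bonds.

Build this fragment as supplied. Connectivity needs separate scrutiny when the compound is a quinoline N-oxide, whose oxygen can move from nitrogen to carbon, apparently during X-ray exposure. This fragment was a 2-quinolone from the start, so it has no N–O bond to rearrange.

1. Generate restraints from the synthesized compound in its lactam form, because the data alone will not hold every bond length. The C=O target should be near 1.24 Å.
2. Clear the pocket of waters and calculate a difference map, so that misplaced solvent does not obscure the fragment's outline.
3. Fit the ring and try the flipped pose too, since flat fragments can look convincing either way round.
4. Restore the supported waters and refine. Inspect difference peaks and B-factors, which reveal a poor pose or partial occupancy.
5. List the contacts, treating the lactam NH as a donor and its oxygen as an acceptor, because those roles determine which partners make sense.
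6. Validate and deposit under the supplied compound's definition. Nothing here calls for refining competing isomers.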